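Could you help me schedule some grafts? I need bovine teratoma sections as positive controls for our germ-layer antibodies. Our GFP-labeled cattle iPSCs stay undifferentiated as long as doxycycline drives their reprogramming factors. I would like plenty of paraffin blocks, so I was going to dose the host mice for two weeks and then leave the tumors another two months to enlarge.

Do the growing while the mice are still on doxycycline. These grafts may continue to need the factors and could lose most of their volume within a week without them.

Maintain dosing until tumors approach 10 mm, respecting humane endpoints and budgeting roughly seven weeks. Then give plain water for one week and collect, checking lineage markers against GFP. This timing is borrowed from sparse porcine evidence, so take daily caliper readings after the switch. Collect immediately if a tumor narrows by half or to 5 mm.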